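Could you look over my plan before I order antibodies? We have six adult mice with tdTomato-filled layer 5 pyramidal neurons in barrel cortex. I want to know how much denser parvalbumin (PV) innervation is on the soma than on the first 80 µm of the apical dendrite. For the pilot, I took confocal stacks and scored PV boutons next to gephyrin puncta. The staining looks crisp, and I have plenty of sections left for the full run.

Order antibodies to GABA-A receptor α1 and synapsin. Even crisp gephyrin staining misses roughly a fifth to a third of somatic PV synapses but only a tenth of dendritic ones, lowering your ratio by about 10–25%.

Count synapsin-positive PV boutons apposed in 3D to α1 on the filled cell's surface, regardless of gephyrin. Because α1 coverage is unproven, measure its detection rate separately on soma and apical dendrite against independently identified synapses, preferably using electron microscopy. Subtract false positives from each count, divide by that compartment's rate, and then compare densities.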